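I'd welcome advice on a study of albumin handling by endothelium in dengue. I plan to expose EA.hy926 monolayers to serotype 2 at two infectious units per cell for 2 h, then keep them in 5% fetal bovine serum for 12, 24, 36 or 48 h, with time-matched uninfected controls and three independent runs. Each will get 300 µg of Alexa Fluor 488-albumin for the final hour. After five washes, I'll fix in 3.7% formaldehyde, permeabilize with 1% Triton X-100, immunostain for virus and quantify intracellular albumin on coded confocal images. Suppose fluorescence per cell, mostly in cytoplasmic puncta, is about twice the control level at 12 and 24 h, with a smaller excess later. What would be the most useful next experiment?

Suppose we concluded that dengue increases albumin transport and were wrong. What would our uninfected controls have missed?

One possibility is that dying cells admitted albumin nonspecifically. But damaged membranes should give mainly diffuse staining, whereas we see puncta. Injury should also build over time, whereas our excess is greatest early. Substantial death by 12 h at this dose is unlikely, so a viability dye in the next run is enough.

The more plausible gap is that our images measure what cells contain after an hour. Twice the signal could reflect faster entry or slower exit, and the puncta could be heading for lysosomes. Alexa 488 stays bright in acid and can outlast the protein. We have good evidence of increased accumulation, probably through endocytosis, but we don't yet know its destination.

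I would next run a pulse-chase on permeable inserts at 12 and 24 h. We load apically for 10–15 minutes to compare entry, wash both sides cold, then follow cellular, apical and basal label for about two hours, confirming by gel that released albumin is intact. Electrical resistance and a similarly sized dextran will track leak between cells. Greater basal release from loaded cells would support increased transcytosis, while retention in LAMP1-positive compartments would indicate lysosomal routing.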